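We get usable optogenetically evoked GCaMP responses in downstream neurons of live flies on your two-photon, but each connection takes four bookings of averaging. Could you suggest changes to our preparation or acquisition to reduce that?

The biggest gain will probably come from making each response larger, since doubling the signal-to-noise ratio cuts the trials needed fourfold. Assuming you're using Chrimson, I'd start with the stimulation. Feed fresh 0.4 mM all-trans-retinal food for three days in the dark, measure the light at the sample, and try 0.5 to 2 second trains of 10 ms pulses at 20 to 40 Hz, over roughly 0.1 to 2 mW/mm². Leave 30 to 60 seconds between trials, because averaging in depressed responses can make things worse.

Next, check whether the imaging laser is already activating the opsin and using up your response range. Activity that rises as scanning starts is a clue. At about 920 nm, aim for 10 to 15 mW or less at the sample, and keep presynaptic arbors outside the scan where possible. Zoom in on the responsive neurites and image one plane at 5 to 10 Hz. If you're using GCaMP6f or another fast variant, moving to 7s or 8s is worth the cross.

Movement and stimulus light are the other likely sources of noise. Fix the proboscis, cut muscle 16, clear fat and air sacs over the region, and perfuse oxygenated saline. Register frames before averaging. If a background ROI brightens with the LED, improve the filtering, stimulate during flyback or measure just after the light ends.

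I'd spend one booking finding which of these limits you. Run a light intensity series in flies with GCaMP in the opsin-expressing cells, then in your usual flies, with a no-retinal control. Weak presynaptic responses point to retinal, expression or light delivery. Strong ones with erratic downstream responses suggest movement or behavioral state, and an explant may be quieter. Consistently small responses may mean a weak or inhibitory connection that is better patched.

Before booking, reanalyze your existing data using only the first five trials per fly. If the result holds, run shorter recordings on more flies, mounting the next while one is imaging.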